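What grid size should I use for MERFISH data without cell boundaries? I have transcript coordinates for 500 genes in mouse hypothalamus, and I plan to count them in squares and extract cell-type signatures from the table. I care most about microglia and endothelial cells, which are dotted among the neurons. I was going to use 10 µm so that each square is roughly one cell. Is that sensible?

Start nearer 40 µm and use independent component analysis. It separates overlapping signals, so microglia can get their own signature even when they share squares with neurons. What it needs is enough transcripts for their markers to rise and fall together. At 10 µm you mostly collect sparse fragments, and many components may end up representing one gene apiece.

To settle the size, build grids at 10, 20, 30, 40, 60 and 90 µm. For each, remove squares with under five transcripts, apply sctransform, and run FastICA on all genes with about 100 components. Orient each so its most extreme weight is positive, and keep those with kurtosis above 3.

Now comes the deciding step. In each component, count genes whose loadings sit at least three standard deviations from the mean. Graph the proportions with exactly one and with three or fewer against width. Stay comfortably above the size where they shoot up, and confirm that your two cell types each show several coherent markers.

Don't pick by highest kurtosis or purity, since both can flatter nearly empty squares.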